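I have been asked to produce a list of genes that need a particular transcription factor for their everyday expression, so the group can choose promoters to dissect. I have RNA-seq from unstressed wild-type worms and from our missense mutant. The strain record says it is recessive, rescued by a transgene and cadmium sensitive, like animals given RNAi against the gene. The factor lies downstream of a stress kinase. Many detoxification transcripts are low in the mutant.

A transcript can fall because its activator is missing or because something is repressing it. If this factor normally switches from repressor to activator, the substitution could have jammed it in the first state. My list would then include genes that are expressed perfectly well without it, and we would dissect their promoters looking for the wrong activity.

The strain record cannot settle this. Wild-type protein might outcompete a jammed version, and either defect would undermine cadmium survival.

So I will first request RNAi in the mutant and wild type, with empty-vector controls and confirmed knockdown, followed by qPCR of several low transcripts. If they rebound in the mutant, I cannot use it as a stand-in for a null.

The list itself should come from two independent nulls and wild type, with and without cadmium. Genes low in untreated nulls belong on it. Genes that only fail to rise go on a separate induction list. Until then, I will label my table "reduced in the missense mutant" and ask that promoter work wait.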